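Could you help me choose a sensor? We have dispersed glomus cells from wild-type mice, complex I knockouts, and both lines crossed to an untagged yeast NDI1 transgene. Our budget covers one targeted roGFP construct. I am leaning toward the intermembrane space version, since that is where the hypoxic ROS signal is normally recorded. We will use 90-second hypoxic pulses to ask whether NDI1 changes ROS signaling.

Buy the matrix version. NDI1 faces that compartment, and the intermembrane signal can look ordinary even when its source has changed.

Record all four genotypes before, during and after each pulse. With background removed, compute R = F400/F484 and ΔR = R(hypoxia) − R(baseline), reading before reoxygenation.

Expect negative ΔR in wild types and plain knockouts, but positive ΔR in both transgenic lines, since intact complex I does not prevent NDI1's effect. That pattern, if reversible, means NDI1 changes where ROS arises. The supporting evidence is slim, so pilot each line first.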